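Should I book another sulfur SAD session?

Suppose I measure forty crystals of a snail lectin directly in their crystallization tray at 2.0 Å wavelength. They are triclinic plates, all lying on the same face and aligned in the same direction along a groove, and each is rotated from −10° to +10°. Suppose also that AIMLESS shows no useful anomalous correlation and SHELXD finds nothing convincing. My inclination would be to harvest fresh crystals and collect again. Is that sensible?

Yes, collect again. There are cases where reprocessing should come first. With weak but highly redundant Ric-8A data, a near-default AIMLESS merge loses sulfur signal that phenix.scale_and_merge preserves. That rescue depends on the anomalous differences being present in the unmerged observations.

Your crystals share one orientation and one 20° rotation range, so all forty sample nearly the same thin portion of reciprocal space. A triclinic lattice offers no rotational symmetry to fill in the remainder. Most reflections will never be recorded, and most Bijvoet pairs will lack one or both members. No merging program can supply an intensity that was not measured, and further crystals in that geometry would mostly repeat what you have.

Mount the new crystals in loops so that they can rotate freely. Use a strategy calculation to aim for high anomalous completeness, vary the orientation between crystals to cover the blind region, and record full 360° turns at low dose. Book the session, and repeat the site search once both members of nearly every pair are measured.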